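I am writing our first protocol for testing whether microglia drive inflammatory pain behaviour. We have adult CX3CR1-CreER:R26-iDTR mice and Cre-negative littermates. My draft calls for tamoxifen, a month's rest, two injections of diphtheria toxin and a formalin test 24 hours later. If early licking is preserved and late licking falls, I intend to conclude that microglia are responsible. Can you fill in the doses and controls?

That conclusion would assign to one cell type an effect that could come from two. Resting after tamoxifen spares circulating monocytes and paw skin macrophages, yet dorsal root ganglion (DRG) macrophages remain vulnerable to the toxin. They can contribute to pain and will probably be missing at 24 hours. Nobody has measured how much this distorts the answer.

The essential change is to test three days after the final dose. DRG macrophages are still depleted on day 2 but return to control numbers on day 3, whereas spinal microglia remain scarce across days 2 to 4.

1. Inject tamoxifen intraperitoneally at 150 mg/kg four times, at 48-hour intervals. Your month's rest meets the three-week minimum.
2. Give both genotypes two 50 µg/kg toxin injections, 48 hours apart. The second marks day 0.
3. Begin with a histology pilot, as this window has little independent confirmation. Sample before toxin and on days 2, 3 and 4, allowing about six mice each time. Use Iba1 for dorsal horn and lumbar DRG, and F4/80 for paw skin.
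4. Calculate treated density divided by control density. You want the first day when ganglia and skin are close to one and the cord is still low.
5. On that day, normally day 3, confirm that the genotypes match on rotarod and baseline mechanical and thermal thresholds. Then inject formalin and score the following hour.
6. Repeat all three stains on those same mice. This is your evidence of selectivity, because preserved early licking with reduced late licking can also follow macrophage depletion by clodronate. If you add an intraperitoneal clodronate group, examine its ganglia, whose macrophages may survive.

Word the conclusion carefully. Ablation reaches the brain as well as the cord, and restored macrophage numbers do not guarantee restored function. The behavioural support covers brief spontaneous responses, so von Frey testing of inflamed paws goes beyond it, and experiments spanning several days require another approach alongside.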